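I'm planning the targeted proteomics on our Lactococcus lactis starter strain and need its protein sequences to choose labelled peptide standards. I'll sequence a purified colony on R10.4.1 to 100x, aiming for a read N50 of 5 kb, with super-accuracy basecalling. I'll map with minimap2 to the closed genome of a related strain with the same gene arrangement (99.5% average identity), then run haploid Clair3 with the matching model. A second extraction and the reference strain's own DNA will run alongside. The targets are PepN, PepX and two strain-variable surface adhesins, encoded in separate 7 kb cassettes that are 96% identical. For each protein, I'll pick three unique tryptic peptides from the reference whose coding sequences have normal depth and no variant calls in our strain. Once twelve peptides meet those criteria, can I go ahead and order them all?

At 100x with R10.4.1 and the matching Clair3 model, ordinary base errors are unlikely to mislead you, and I would expect PepN and PepX to be straightforward. The similarity of the cassettes is not in itself alarming either. At 96% identity, a 5 kb read covers about 200 distinguishing positions, which is plenty to place it if your strain's cassettes resemble the reference copies.

That resemblance is the uncertain part. The 99.5% figure is a genome average, and you have picked two proteins known to vary between strains. Similar cassettes can exchange sequence, and adhesins can gain or lose repeats, without changing gene order. Reads from an altered copy may then be clipped or assigned to its partner. A complete replacement would probably disturb depth, but a partial exchange could leave plausible coverage and mixed bases that a haploid caller does not report. Your second extraction would repeat that behaviour, while the reference DNA would map neatly to its own genome.

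Even a correctly read peptide can fail your purpose. A sequence unique to one adhesin in the reference may occur in both in your strain, with the telltale variants lying in the other gene. Likewise, an upstream frameshift or loss of the preceding lysine or arginine could prevent the peptide from being produced while leaving its own codons untouched. All twelve could therefore pass your rule without all twelve measuring what you intend.

You do not need to infer these proteins from a relative, because the same reads should assemble well on a genome this small. With an N50 of 5 kb at that depth, you should also have some reads long enough to cross each cassette into unique sequence on both sides. I expect most of your choices to survive, but the adhesin risk justifies an afternoon of computing before paying for synthesis.

So hold the order until you have assembled and polished the reads de novo, and confirmed each cassette with reads anchored in its flanks. Then translate the four genes, choose peptides that are tryptic and unique in your own strain's predicted proteome, and order those twelve together.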